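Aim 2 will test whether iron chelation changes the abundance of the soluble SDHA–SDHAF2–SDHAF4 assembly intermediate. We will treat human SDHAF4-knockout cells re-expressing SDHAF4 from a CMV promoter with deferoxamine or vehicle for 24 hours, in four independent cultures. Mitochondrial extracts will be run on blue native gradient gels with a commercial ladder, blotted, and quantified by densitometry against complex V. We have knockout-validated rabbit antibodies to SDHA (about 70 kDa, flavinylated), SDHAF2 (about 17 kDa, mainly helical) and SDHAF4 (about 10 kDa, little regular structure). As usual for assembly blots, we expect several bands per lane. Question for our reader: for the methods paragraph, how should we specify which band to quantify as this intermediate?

The three proteins sum to about 97 kDa, so the tempting description is the SDHA band near 100 kDa. But SDHA with SDHAF2 alone would be about 87 kDa, and with SDHAF4 alone about 80 kDa. Assigning bands by ladder works tolerably for large, well-separated respiratory complexes. Here the differences are small enough for shape and dye binding to obscure them, particularly when one partner has little regular structure.

Would probing parallel lanes with all three antibodies settle it? Knockout validation makes cross-reactivity a minor concern, and separate lanes avoid confusion from their shared rabbit origin. However, two overlapping binary complexes would give all three signals without any ternary complex being present. CMV-driven SDHAF4 could make its binary complex abundant, and chelation could shift the mixture without changing total SDHA at that position.

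A lane from the uncomplemented knockout wouldn't resolve this, since both SDHAF4-containing species would vanish while SDHA–SDHAF2 might accumulate in their place. I need evidence that the two factors occupy the same particle. Removing SDHAF2 from a native extract should take ternary SDHAF4 with it and leave binary SDHAF4 behind. Covalently coupled antibody beads would keep most rabbit IgG off the blot.

Complex V has no iron cofactors, so it is a reasonable reference, and four independent cultures are sensible for a substantial effect.

I would write: “The intermediate will be quantified as the SDHAF4 signal that comigrates with SDHA and SDHAF2 and is removed by SDHAF2 immunodepletion, relative to control IgG, normalized to complex V. Ladder positions will be descriptive only.” I would apply this to both treatment groups, with one check that SDHAF2 depletion is essentially complete, since its epitope could be buried. I am confident that size alone cannot identify this species, and moderately confident that it will survive extraction well enough to be measured this way.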